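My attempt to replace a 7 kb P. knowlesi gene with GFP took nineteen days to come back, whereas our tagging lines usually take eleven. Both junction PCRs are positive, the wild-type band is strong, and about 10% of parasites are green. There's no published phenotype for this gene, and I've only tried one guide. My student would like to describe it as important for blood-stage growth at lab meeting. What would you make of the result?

I'd call it a mixed population with some correctly edited parasites, and it is too early to claim a growth role. The likeliest explanation is inefficient editing. With one cut in a 7 kb gene, at least one homology arm is far from the break, so fewer parasites repair correctly and two to three weeks is a normal recovery time. Short arms of around 400 bp or a weak guide would lower the green fraction further. A real fitness cost is possible, as is integration that leaves a gene copy intact.

- Follow the green fraction by flow cytometry for two to three weeks off drug. A steady fraction argues against a substantial cost, while a consistent fall suggests one. Loss of episomal GFP can mimic this if your donor is a plasmid that can express it.
- Sort green parasites or clone now. At 10% green, you'll need about 30 clones to expect three positives.
- Check clones for both junctions and loss of an internal coding amplicon, then compare two independent knockouts with the parent over several cycles.
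- If you need to repeat, first use arms of at least 800 bp, each within 5 kb of the cut, since longer arms offset much of the distance penalty. Failing that, use two guides, one near each arm. If clean knockouts still don't appear, move to a conditional DiCre deletion.

For lab meeting, your student could say, "We detect the intended integration in a mixed population, about 10% of parasites are green, and we are testing whether deletion affects growth."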